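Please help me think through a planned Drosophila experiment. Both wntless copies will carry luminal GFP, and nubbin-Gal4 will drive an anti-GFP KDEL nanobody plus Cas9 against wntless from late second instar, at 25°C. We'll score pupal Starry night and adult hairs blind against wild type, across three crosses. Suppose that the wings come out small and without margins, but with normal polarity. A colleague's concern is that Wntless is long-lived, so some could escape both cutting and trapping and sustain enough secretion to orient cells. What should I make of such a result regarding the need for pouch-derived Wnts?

Your colleague is right that cutting alone leaves existing Wntless, and some repaired alleles will remain functional. However, the nanobody covers that gap: both copies carry luminal GFP, so surviving protein should be retained in the ER as it cycles through the secretory pathway. Roughly two days of larval growth also dilute it severalfold or more before pupal polarity is scored. An edit that removes GFP recognition while preserving function should give only occasional patches.

The wings provide their own check, since small size and missing margins show that Wingless output has collapsed. Escape would explain the result only if a trace of secretion, too little to support the margin, could orient the whole blade normally. That is conceivable but unlikely. Staining for Wingless retention and loss of extracellular Wingless would tighten the limit.

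I would read the result as good evidence that pouch-derived Wnt secretion, from about early third instar onwards, is needed for growth and margin formation but is dispensable for Starry night polarity and hair orientation. Keep the claim to that tissue and period, since the experiment does not remove earlier Wnts or sources outside the nubbin domain.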